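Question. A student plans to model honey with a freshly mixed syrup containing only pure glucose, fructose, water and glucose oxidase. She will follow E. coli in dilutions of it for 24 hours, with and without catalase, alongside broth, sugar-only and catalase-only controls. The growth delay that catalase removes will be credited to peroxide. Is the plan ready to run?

Model answer. The student defines a contribution by what one reagent takes away. That misleads when the reagent also relieves a second cause of the same outcome. In manuka honey, catalase can weaken inhibition by methylglyoxal (MGO) as well as destroying peroxide, so subtraction can exaggerate the peroxide share.

This error requires MGO, however, and her fresh syrup has no source of it. Glucose oxidase yields peroxide and gluconic acid, so there is no MGO delay to shorten.

The plan is ready. She should time each well to 10% of the untreated maximum optical density, subtract the corresponding broth control's time, and report the delay lost with catalase as due to peroxide.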